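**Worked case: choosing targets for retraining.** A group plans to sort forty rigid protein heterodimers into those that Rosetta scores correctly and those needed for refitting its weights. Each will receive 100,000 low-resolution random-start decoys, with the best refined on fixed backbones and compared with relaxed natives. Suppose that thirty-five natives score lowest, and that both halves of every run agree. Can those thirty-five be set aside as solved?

The sorting treats a failure to find a counterexample as proof that none exists. That inference is weak when the accepted answer is provided free and counterexamples must be reached by short excursions from arbitrary points. Two samples collected in this way can agree because both miss the same things.

Each native here begins within its funnel. A decoy has to arrive within roughly 3–4 Å of a rival minimum before refinement can capture it. Some of the thirty-five may therefore hide deeper, incorrect funnels, and the group would discard exactly the errors that retraining ought to correct.

These targets are thus inconclusive. A hundred thousand standard RosettaDock decoys can make a faulty function appear sound, and neither the matching halves nor harder refinement of top clusters excludes that possibility.

The group should search again by rigid-body replica exchange, using three temperatures and four independent runs of five million steps. After removing the hottest level and poses with interchain scores above +10, it should refine all the rest, roughly 36,000, by the native's protocol. Any target with a clearly deeper false basin joins the retraining set. A target is provisionally set aside only when the runs converge and its native basin is clearly lowest.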